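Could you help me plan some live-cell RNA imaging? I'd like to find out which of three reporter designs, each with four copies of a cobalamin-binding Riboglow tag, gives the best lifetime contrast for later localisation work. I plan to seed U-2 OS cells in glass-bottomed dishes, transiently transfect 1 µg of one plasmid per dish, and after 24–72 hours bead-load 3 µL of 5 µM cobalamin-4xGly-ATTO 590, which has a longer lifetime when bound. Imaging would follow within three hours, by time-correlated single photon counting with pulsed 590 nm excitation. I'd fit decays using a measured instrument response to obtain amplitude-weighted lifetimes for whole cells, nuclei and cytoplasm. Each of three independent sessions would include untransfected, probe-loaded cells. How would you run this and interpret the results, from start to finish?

Riboglow imaging was developed for adherent mammalian cells. It relies on cells that tolerate bead loading and have little red autofluorescence, and U-2 OS cells meet both requirements.

Excess free probe could dilute the bound lifetime, but only a small fraction of the applied 15 pmol enters cells, and all designs share the same loading procedure. Plotting lifetime against intensity will reveal overloaded cells. Untransfected cells could also dilute the contrast, which a blue or green co-transfection marker readily prevents.

The plan should work as designed. Image all three reporters at one interval, such as 48 hours, rinsing after loading and keeping recovery time and temperature consistent. Record the instrument response each session, keep count rates below pile-up, and collect roughly 10,000 or more photons per region from healthy cells. Fit one multiexponential model throughout, inspect residuals, and calculate amplitude-weighted lifetimes. Subtract that session's untransfected value for the matching compartment. Functional reporters should show longer lifetimes, plausibly by a few tenths of a nanosecond. Choose the design with the largest consistent shift relative to cell-to-cell scatter in the compartment of interest. That ranking reflects expression, folding and binding together, which is the practical contrast needed for localisation.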